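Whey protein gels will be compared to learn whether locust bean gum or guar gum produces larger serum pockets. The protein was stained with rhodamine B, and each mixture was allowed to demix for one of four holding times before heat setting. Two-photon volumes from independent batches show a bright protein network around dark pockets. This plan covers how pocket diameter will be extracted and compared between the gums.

The primary outcome will be mean local thickness, a volume-weighted diameter, calculated after enclosed protein droplets have been counted as serum. Demixing can strand such droplets inside growing pockets, possibly with only one gum. An unedited mask, however accurate, makes them act as walls, and one near the centre can halve the inscribed diameter and imitate a gum effect.

We will inspect pocket interiors in all groups, correct depth attenuation, and segment, retaining this mask for phase fractions. Protein components will be labelled in 3D so that network strands are preserved. Those completely surrounded by serum will be reassigned in a copy, with their volume fraction recorded and border components reviewed visually. Calibrated diameters from both masks will be plotted against holding time.

Because this correction is largely untested, manual wall-to-wall widths from volumes with and without droplets will serve as a check. Labelled manual values will substitute where droplets and walls are inseparable. Pockets exceeding the imaged depth will require deeper volumes. A gum difference that vanishes on reassignment will be attributed to inclusions.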